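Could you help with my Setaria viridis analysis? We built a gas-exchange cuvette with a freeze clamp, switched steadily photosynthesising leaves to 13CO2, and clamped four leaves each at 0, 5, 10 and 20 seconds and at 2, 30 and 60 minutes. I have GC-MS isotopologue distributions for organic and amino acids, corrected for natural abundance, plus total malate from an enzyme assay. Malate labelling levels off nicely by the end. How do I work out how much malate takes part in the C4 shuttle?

Base your estimate on the earliest clamps. Even a tidy plateau can include non-photosynthetic malate that labels over minutes, whichever instrument measures it. Aspartate gives you a clock, because it comes from the same oxaloacetate and nearly all of it is active.

1. Confirm that unlabelled aspartate (m0) falls in one phase towards zero.
2. Plot malate m0 (%) against aspartate m0 (%), with one point per leaf, using only 0–20 s.
3. Fit y = a + bx. The active percentage is 100 − a, since the intercept is the malate still unlabelled when aspartate is extrapolated to full labelling. Give its confidence interval.
4. Multiply total malate by (100 − a)/100 to get the amount.
5. Report 100 minus the late malate m0 alongside it, as an upper bound.

The plateau may give double the regression estimate or more, but the gap can also be small. Findings differ between labs, so see how the two compare in your Setaria. The regression will read low if active malate turns over more slowly than aspartate.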